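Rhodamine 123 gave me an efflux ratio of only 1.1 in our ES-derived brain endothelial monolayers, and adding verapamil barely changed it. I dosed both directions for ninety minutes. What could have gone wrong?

My best bet is that the cells have little functional P-gp, which is common in pluripotent stem cell-derived brain endothelium, even with high TEER. A leaky monolayer comes next, because paracellular flux swamps efflux and pushes the ratio towards 1. Assay conditions are third, although ninety minutes is reasonable.

Check leak first, using any TEER readings you have and the absolute Papp values. Then run Lucifer yellow on sister inserts, since its fluorescence overlaps with rhodamine. A Papp around 1 × 10⁻⁶ cm/s or below is reassuring. If both dyes cross at several times that, fix the barrier through seeding density, coating and assaying at peak TEER. Human cells often peak about two days after seeding, but mouse ES-derived cells can need a week of daily feeding, so follow TEER to find your line's plateau. Also confirm that your calculation uses the correct receiver volume for each direction.

The quickest test of P-gp itself is accumulation in ordinary wells, which needs no tight barrier. Preincubate for 30 minutes with vehicle, 1 µM tariquidar or 10 µM cyclosporin A, then add 5 µM rhodamine 123 for an hour with the inhibitor still present. Wash three times in ice-cold buffer, lyse, and normalise fluorescence to protein. Include MDCK-MDR1 cells or another known positive. If only the control gets brighter with inhibitor, your cells lack useful activity. If neither does, suspect the reagents or detection.

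If your cells do respond, repeat transport at 37 °C with 5 to 10 µM rhodamine and inhibitor in both chambers from 30 minutes beforehand. Verapamil usually needs 50 to 100 µM. Sample at 30, 60, 90 and 120 minutes, checking that readings are well above blank. A ratio still near 1 suggests poor polarisation or limited basolateral dye uptake, so try digoxin by LC-MS.

If activity is absent, check ABCB1 expression (Abcb1a and Abcb1b in mouse) and try a fresh differentiation with 10 µM retinoic acid during specification, or astrocyte co-culture. Gains can be modest, so use MDCK-MDR1 if you mainly need to identify P-gp substrates.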